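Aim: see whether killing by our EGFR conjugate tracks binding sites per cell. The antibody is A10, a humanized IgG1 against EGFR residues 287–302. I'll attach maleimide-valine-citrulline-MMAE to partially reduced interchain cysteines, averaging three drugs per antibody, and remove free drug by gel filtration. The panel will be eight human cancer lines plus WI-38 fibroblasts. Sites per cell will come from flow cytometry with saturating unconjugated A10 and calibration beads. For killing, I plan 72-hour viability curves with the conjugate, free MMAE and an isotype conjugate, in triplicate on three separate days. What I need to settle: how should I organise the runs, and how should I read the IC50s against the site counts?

The conjugate binds, is internalised and releases MMAE after lysosomal cleavage, so killing depends on both delivery and drug sensitivity. Could conjugation spoil binding? The interchain cysteines lie in the hinge and constant regions, well away from the binding loops, and three drugs per antibody is a modest load. Unconjugated A10 is therefore a reasonable measure of the sites available to it.

I'll run all nine lines each day with one conjugate batch, seeded to stay in growth for 72 hours. Each line gets all three dilution series and vehicle wells on the same plate, with flow counts from the same passage. Triplicates will be averaged, giving three independent IC50s to summarise as a geometric mean.

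I'll plot log IC50 against log sites and use Spearman correlation, recording curves that never reach 50% as above the top dose. Free MMAE will identify intrinsically resistant lines, including possibly the slower-growing WI-38. If IC50 falls as sites rise, allowing for MMAE sensitivity, and the isotype is much weaker, killing tracks A10-accessible EGFR.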